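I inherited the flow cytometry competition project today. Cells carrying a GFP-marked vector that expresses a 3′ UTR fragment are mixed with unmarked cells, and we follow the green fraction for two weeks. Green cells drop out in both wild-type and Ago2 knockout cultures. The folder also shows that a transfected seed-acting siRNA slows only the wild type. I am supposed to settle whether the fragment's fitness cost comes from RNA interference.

What would an expressed RNA that really works through its seed do in this knockout? Nothing in the folder tells me. Losing Ago2 can eliminate an siRNA's effect and leave vector-made shRNAs working. Seed repression needs no slicing, and steady production might favor loading into other Argonautes, although that is unproven. Experience across labs is mixed, so I have to check our cells.

My main job is therefore to put two known seed-acting shRNAs and a scrambled hairpin into the GFP vector, with the same sorting and schedule. I'll verify expression and compare each construct's dropout with its negative control in the same genotype.

I'll look at the hairpins first. If they stop dropping out in the knockout while the fragment keeps disappearing, I have evidence against RNAi. If they still drop out, I can say only what I can say today, that Ago2 is dispensable here and RNAi remains possible. An unrelated mechanism would fit too.

In that case I'll remove Ago1 and Ago3 as well, rerun the hairpins and measure Ago4, which can rise. I can't assume a triple knockout lacks RNAi. Drosha or Dicer knockouts offer no shortcut, since fragments can load without them and seed effects may strengthen. I'll also try another line, because Ago2 dependence varies.

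Then I'll capture all four Argonautes with the TNRC6-derived T6B peptide and sequence bound small RNAs from fragment and empty-vector cells. I'll divide fragment-derived reads of 18–25 nucleotides by total reads, take positions 2–7 as seeds, and test abundant species as siRNAs. If seed-toxicity scores are available, I'll compare enriched and depleted endogenous RNAs, treating any shift as correlative.

Cloning the hairpins comes first.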